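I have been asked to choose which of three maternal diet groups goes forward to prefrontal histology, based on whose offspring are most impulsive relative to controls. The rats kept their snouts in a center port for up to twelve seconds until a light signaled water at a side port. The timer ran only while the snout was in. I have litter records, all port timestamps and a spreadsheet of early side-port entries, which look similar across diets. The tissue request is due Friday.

Rats cancel early responses roughly two to seven times as often as they finish them, since backing out and returning takes little effort. My spreadsheet therefore probably omits most premature behavior, and I could pass over an affected diet.

Before choosing tissue, I will rescore every withdrawal preceding the light. A quick return without a side visit is a premature initiation, while an early side entry is a false alarm. With diet labels hidden, I will use withdrawal durations to set cutoffs for flicker and disengagement. After dropping correction trials, I will divide each rat's counts by its trials, allowing several events per trial.

Easy trials can dilute a difference, so I am fixing a four-second split now. For both outcomes, I will test diet, hold length and their interaction, accounting for sex, litter and repeated measures. I will also check extreme animals, completed trials and reaction times.

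My recommendation will rest on both measures, particularly at long holds. Initiations may show nothing either, and any increase could partly reflect hyperactivity, so I will request independent activity data.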